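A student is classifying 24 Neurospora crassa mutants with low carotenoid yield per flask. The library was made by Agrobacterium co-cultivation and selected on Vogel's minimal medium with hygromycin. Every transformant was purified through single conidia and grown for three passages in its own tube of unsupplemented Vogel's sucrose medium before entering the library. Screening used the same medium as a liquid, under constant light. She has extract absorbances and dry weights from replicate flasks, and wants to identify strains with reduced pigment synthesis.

A hasty ranking by absorbance would confuse a small amount of orange mycelium with a large amount of pale mycelium. The right calculation follows from how each reading arises.

Pigment per flask, Y, equals dry biomass, B, multiplied by pigment per unit biomass, q. Relative to the parent, this gives Y/Y₀ = (B/B₀) × (q/q₀). A low yield can come from either term.

One possible cause of very low B is auxotrophy. It is a concern when colonies go directly from selection plates to rich medium, because neighboring hyphae and bacteria may have supported them during selection. Such strains form a share f × p / h of hits, where f is their library frequency, p their chance of scoring and h the hit rate.

Here, however, every strain was purified and then grew alone through three passages on the unsupplemented medium used for screening. There were no neighbors to feed it, and stored nutrients would have been diluted away. Thus f is effectively zero, and nutrient rescue tests are unnecessary. The ordinary analysis can proceed with the data in hand.

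1. Subtract the solvent blank from each absorbance, and correct for dilution and extract volume to obtain Y.
2. Divide Y by the dry weight from the same flask to obtain q.
3. Express B and q relative to the parent grown in the same batch, and use the replicates to calculate means and confidence intervals.
4. Classify strains with normal B and low q as pigment candidates. Those with low B and normal q are slow growers, and those with both reduced have mixed phenotypes.
5. Report the count in each class, and rank the pigment candidates by q/q₀.

The student can then map the insertions in her leading candidates and establish causation by complementation or an independent deletion.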